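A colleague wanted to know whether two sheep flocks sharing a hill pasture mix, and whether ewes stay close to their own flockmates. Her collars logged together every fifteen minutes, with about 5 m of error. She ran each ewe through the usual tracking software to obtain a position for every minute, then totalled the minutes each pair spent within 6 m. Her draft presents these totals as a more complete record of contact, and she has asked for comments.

The added positions are useful for finding occasional meetings between flocks, but completeness has not been shown. Fifteen times as many time steps will inflate totals even while observed contacts disappear.

They can disappear because the software smooths each ewe alone. With a threshold so near the collar error, small adjustments separate sheep that were recorded grazing together, often for many consecutive minutes. Among flockmates, this can remove more contacts than it adds.

Please reduce the predictions to fifteen-minute blocks, scoring one contact if any minute qualifies. Even this generous count can fall below the raw one, so compare the two daily rates for each pair. List new, vanished, stronger and weaker links, both inside and across flocks. Then check the fitted spacing at every recorded contact.

Wherever flockmates' rates drop, print the raw figures alongside, and do not interpret the drop as loose flocking. Vary the threshold and model too. Since the true contacts are unknown, thinned simulations of sheep walking together would help show how much each approach misses or invents.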